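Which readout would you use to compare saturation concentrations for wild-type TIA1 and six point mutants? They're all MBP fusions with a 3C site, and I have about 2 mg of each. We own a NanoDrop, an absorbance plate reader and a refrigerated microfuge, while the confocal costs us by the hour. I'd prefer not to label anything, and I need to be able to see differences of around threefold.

I'd use plate-reader turbidity, which is label-free and should resolve threefold differences.

1. Spin the stocks and prepare ten concentrations, 1.5-fold apart, from about 40 µM down, using 30 µL in clear 384-well plates. Triplicates take roughly 1 mg, so pilot wild type first.
2. Add 3C at 1:50 and seal, keeping salt and temperature constant, and confirm complete cleavage by gel.
3. Read at 350 nm periodically overnight, since weakly interacting mutants may condense hours after cleavage, making early reads exaggerate differences. Subtract the pre-cleavage readings, and extrapolate the rising portion against concentration to baseline for the apparent saturation concentration. Compare all variants at one time, once the slowest one's value stops falling.

For close calls, pellet the droplets at assay temperature and quantify supernatant TIA1 on a gel, since free MBP and 3C confound NanoDrop readings. Book one confocal hour with transmitted light to check that each variant forms droplets at your chosen time, because aggregates scatter too.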